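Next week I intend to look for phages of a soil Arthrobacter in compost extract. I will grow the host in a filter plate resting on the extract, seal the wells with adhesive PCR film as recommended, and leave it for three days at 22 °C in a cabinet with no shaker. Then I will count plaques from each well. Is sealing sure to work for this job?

I have good reason to start with film, but no guarantee. For lambda on E. coli overnight at 37 °C, soft agar yields phage when sealed and none when loosely lidded, and broth yields more when sealed. Sealed plates also recover environmental phages on varied Gram-positive and Gram-negative hosts, aerobes included, over 68 hours at 20 °C and 100 rpm. That makes film workable, without showing that it beats a lid in a cool cabinet.

My particular concern is growing an aerobe with no shaking. Film might help by keeping liquid in, or it might act by restricting gas exchange, which could suit my host badly. I'll check before using the compost.

First, I'll pull the underdrain off a plate and load each half with replicates of Arthrobacter in broth, Arthrobacter in 0.5% agar, and uninoculated medium, writing down the volumes.

Second, I'll press Microseal B onto one half and leave the other beneath a loose lid.

Third, I'll rest the membranes on a known phage for this strain at 10^6 PFU/mL and incubate for the same three days in the same still cabinet.

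Fourth, I'll compare the broth volumes with my starting figures, mix the agar wells with phage buffer, and filter and titre every well separately.

Simply finding phage won't demonstrate enrichment, since diffusion can bring a well up to the reservoir's titre. I need the host wells to exceed the uninoculated ones. If the sealed uninoculated wells have no phage at all, I'll look into whether the membranes touched the liquid and whether the phage can cross them and survive.

If the lid enriches equally well or better once I allow for lost volume, I can use it for this phage, host, medium and incubation. If film gives higher titres, I don't need to know why. I'll seal the compost plates and redo any lidded negative under film before discarding its extract.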